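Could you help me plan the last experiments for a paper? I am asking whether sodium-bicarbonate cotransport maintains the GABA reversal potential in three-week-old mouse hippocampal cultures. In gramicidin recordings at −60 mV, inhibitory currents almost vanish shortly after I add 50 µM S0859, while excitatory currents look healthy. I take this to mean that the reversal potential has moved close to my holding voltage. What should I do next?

That conclusion could mistake lost conductance for lost driving force. S0859 at your dose can abolish postsynaptic GABA-A responses and spare excitatory ones. The evidence is sparse, so test it directly.

Record whole-cell in tetrodotoxin, with defined chloride and strong pH buffering. Apply isoguvacine at several voltages before, during and after treatment, and fit I = g(V − E_GABA). A fall in g beyond vehicle rundown indicates receptor inhibition. Then repeat your gramicidin measurements across voltages after transporter knockdown. Invoke cotransport only if E_GABA shifts there while conductance holds.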